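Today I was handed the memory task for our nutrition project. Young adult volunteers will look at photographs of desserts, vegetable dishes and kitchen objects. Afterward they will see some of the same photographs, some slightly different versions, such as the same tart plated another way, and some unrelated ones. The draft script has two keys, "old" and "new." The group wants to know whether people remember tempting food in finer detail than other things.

Above all, I need to add a "similar" key and score it on its own. Suppose someone answers "new" to the replated tart. She may remember the first tart and see the difference, or she may have no tart in mind at all. The draft gives her full credit either way. If kitchen objects are poor reminders of their originals, they could appear to be the most precisely remembered category. I considered adding confidence ratings or matching the pairs for resemblance, but both would leave those two experiences on one key.

I will give everyone identical instructions: "old" means the very same photograph, "similar" means it resembles one from earlier, and "new" means entirely new. Desserts may all look somewhat alike, so each category needs its own unrelated photographs as a baseline.

My main score, per person and category, will be P(similar | altered) − P(similar | unrelated), analyzed by repeated-measures ANOVA. Recognition gets a separate column, P(old | repeat) − P(old | unrelated). I will also list P(new | altered) − P(new | repeat) for readers used to it, without calling it success. I should warn the group that it will probably be far lower than two-key values and may order the categories differently.

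Then I will read the whole response table. If altered vegetables draw few "similar" answers, extra "old" answers would point to confusion with the original, and extra "new" answers to not retrieving it. If exact repeats often draw "similar," people are probably using it for "unsure."

Desserts may be more exciting as well as more pleasant. I will get independent ratings of both qualities for every photograph, unrelated ones included, and compare high- and low-arousal halves of equal pleasantness within each category.

I am borrowing this reasoning from emotional scenes and cannot assume food gives the same pattern. I will pilot with 2.5-second viewing and an immediate test, and make no claims about neural mechanisms.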